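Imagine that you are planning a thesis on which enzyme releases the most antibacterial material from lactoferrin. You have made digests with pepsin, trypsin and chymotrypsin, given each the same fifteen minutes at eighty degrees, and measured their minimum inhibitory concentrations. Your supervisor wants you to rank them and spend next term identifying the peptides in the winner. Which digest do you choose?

Those fifteen minutes at eighty degrees should catch your eye. They can cost a pepsin digest roughly twentyfold in potency, so your ranking may reflect what survived heating. Yes, lactoferricin is heat-stable, but other fragments may carry the activity.

Remake the digests before choosing. Stop pepsin by slowly bringing the pH to a steady 8.0 with one molar sodium hydroxide. Trypsin and chymotrypsin still work there, so give them suitable inhibitors. Because the evidence is sparse, run heated halves alongside, matched for pH and salt. Then rank the unheated digests.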